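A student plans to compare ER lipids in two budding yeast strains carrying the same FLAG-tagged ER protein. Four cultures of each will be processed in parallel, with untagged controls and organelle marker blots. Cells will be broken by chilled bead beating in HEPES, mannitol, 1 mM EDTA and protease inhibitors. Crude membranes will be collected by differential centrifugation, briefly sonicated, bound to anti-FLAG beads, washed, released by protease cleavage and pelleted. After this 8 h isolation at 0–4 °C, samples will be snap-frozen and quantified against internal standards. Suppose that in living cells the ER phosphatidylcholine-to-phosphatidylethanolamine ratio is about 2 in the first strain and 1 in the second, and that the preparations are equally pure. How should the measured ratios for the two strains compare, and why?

Immunoisolation recovers pieces of ER bilayer as vesicles, held on the beads through the tagged protein. Phosphatidylcholine (PC) and phosphatidylethanolamine (PE) are extremely insoluble in water, so they stay in those vesicles during washing and protease release. Losing vesicles lowers the yield of both lipids together, while internal standards correct for differences in their extraction and detection.

The step worth considering is the 8 h isolation, since enzymes could in principle alter the lipids after lysis. To erase a twofold difference, however, they would have to convert or destroy a large share of one of the most abundant membrane lipids. At 0–4 °C, enzyme activity is much reduced. Methylation of PE to PC needs S-adenosylmethionine, which is diluted at lysis and then washed away, along with the other soluble precursors for synthesis. EDTA also suppresses enzymes that depend on divalent cations. Some residual hydrolysis could affect scarce products such as lysophospholipids, but should barely move the ratio of two bulk lipids. Both strains receive the same handling, and their equal purity means that differential contamination is not a competing explanation.

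The measured PC-to-PE ratios should therefore be close to 2 in the first strain and 1 in the second. The first will be about twice the second, with some scatter among the four cultures, because the isolated vesicles retain the major phospholipid composition of the ER from which they came.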